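A biochemist studying DNA repair naturally assumes that fragments of the right length mean a restored cutting site. But the diagnostic enzyme can nick one strand of an unrepaired site, and a repair nuclease the other, yielding matching pieces.

Immunologists face something similar with gasdermin D, a cell-death protein. Cells infected with mycobacteria can contain two nearly equal fragments, only one matching the pore-forming version. In each field, sorting by size lumps a stranger in with the target and inflates the count.

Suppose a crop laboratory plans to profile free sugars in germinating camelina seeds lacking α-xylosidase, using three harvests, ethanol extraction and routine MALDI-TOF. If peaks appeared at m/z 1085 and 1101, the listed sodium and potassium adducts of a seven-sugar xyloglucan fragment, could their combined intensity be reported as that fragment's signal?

Like those gel bands, 1101 would have only size to vouch for it. An oxidized fragment carrying sodium weighs just 0.021 Da more than the ordinary fragment carrying potassium. Such oxidation can be substantial in the corresponding Arabidopsis mutant. In camelina it is only a suspicion, but if present it would swell the total and go undiscovered.

The potassium assignment therefore needs testing by high-resolution negative-mode LC-MS/MS, which weighs the sugars without metals and then breaks them. Unmodified material should appear at 1061.341 and shed 120 Da. Material oxidized at its reducing end should appear at 1077.336 and shed 136. Until that test, report 1101 as either species or both.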